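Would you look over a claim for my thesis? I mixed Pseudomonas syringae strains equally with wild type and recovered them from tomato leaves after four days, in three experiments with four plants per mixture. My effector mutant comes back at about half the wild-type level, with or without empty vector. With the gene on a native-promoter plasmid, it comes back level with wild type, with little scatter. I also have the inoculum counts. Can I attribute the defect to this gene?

Your plasmid strain has already caught up at a time when the mutant is clearly behind, so you can analyze this harvest as it stands. Sampling far into the plateau matters when early rescue is missing or partial, since a plasmid can take much longer to correct a defect than the defect takes to appear. You have no such lag to wait out.

For each plant, divide the recovered ratio of test strain to wild type by the corresponding inoculum ratio. Take the logarithm of this competitive index and compare strains, allowing for differences between experiments.

First verify that the mutant and its empty-vector derivative fall below zero. Next test whether the complemented strain significantly exceeds them. Finally, inspect its confidence interval, which should include zero and be narrow enough to exclude a deficit like the mutant's.

If those checks hold, write that the result is consistent with full complementation at day 4 in tomato and supports attributing the defect to the deleted gene. That claim needs no further harvest.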